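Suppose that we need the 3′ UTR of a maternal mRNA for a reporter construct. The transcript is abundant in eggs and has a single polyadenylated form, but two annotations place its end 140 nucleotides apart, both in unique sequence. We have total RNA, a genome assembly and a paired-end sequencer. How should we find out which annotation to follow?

The usual route is to ligate a 3′ adapter, amplify by RT-PCR and sequence the product. All reads then come from one preparation, so their agreement cannot expose a distortion that they share. Evolutionary dating has this weakness when every bootstrap replicate inherits one alignment. In tail amplicons, uridine can rival adenosine at the first tail position although other methods find little there.

To mislead us, however, a distortion must touch the evidence that decides the question. Here that evidence is 140 nucleotides of genomic sequence, either present or absent before the tail. A few doubtful uridines may well appear, but they cannot make one end resemble the other.

Make the ordinary amplicon library, with a forward primer upstream of both candidate sites. Merge the read pairs, align them to the genome, and follow the annotation that matches where templated sequence stops.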